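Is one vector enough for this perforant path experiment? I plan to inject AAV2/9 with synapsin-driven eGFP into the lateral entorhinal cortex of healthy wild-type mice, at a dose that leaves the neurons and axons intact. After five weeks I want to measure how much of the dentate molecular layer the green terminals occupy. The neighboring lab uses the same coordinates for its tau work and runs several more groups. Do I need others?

One vector is enough. Extra controls matter when an AAV-delivered protein, such as P301L tau, destroys the projection. A co-injected reporter then shows up in target neurons, so anyone claiming specific spread must test reporter and toxic vector together.

That effect requires degeneration, and your axons will remain intact. Reporter alone is the right tool for mapping their terminal field. Confirm that the injection is confined to lateral entorhinal cortex, image matched dentate levels with consistent settings, and measure the green band as a fraction of molecular layer width. Go ahead as planned.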